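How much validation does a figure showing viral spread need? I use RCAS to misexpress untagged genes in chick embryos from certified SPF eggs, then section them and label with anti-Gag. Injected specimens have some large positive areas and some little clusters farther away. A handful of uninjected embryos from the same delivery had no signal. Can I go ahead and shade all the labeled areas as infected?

Best answer: Not yet. SPF embryos often express Gag from inherited proviruses, in anything from broad areas to clone-like clusters. Embryos within one delivery differ, so your negatives say little about the injected specimens. Using both p19 and p27 will not help, as they are co-expressed. Look up your vector's envelope subgroup, usually A–D, whereas the inherited loci are E. Label neighboring sections with antiserum specific to that subgroup, or hybridize a probe to its subgroup-specific gp85 regions. Validate either on known infected and uninjected tissue, then shade only envelope-positive areas.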